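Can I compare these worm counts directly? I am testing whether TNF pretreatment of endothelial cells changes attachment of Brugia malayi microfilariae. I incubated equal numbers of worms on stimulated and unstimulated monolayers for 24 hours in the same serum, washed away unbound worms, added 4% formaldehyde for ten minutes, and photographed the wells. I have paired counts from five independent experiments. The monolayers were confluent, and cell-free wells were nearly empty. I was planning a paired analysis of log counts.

Yes, your paired analysis is appropriate.

Formaldehyde causes trouble when endothelium is fixed before the worms arrive and then treated as an inert version of the live surface. That can increase attachment tenfold or more, so asking whether binding requires cell activity calls for unfixed, verifiably inactive cells. Reports vary between laboratories, and anyone using prefixed monolayers should check them against live and azide-treated ones.

Your fixative went in after the unbound worms had been removed. All attachment took place on living cells, and the formaldehyde simply preserved the result. You need no additional arm.

Average the replicate wells within each experiment, then compute d = ln(TNF count/unstimulated count). Exponentiating the mean of your five values gives the fold change. Its 95% confidence interval is exp[mean(d) ± 2.776 × SD(d)/√5], where 2.776 is the t value for four degrees of freedom. An interval that excludes 1 supports an effect of TNF. If it includes 1, report the range of effects that remain plausible, since you have not shown that the conditions are equal.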